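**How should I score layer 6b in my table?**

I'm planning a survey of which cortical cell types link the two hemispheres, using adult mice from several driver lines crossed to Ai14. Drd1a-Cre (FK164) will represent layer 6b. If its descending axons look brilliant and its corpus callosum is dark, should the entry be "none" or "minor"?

**Best answer:** Scoring from the reporter assumes that bright descending axons guarantee visible callosal ones. They don't: in this line, Cre-dependent viral GFP shows callosal fibers where Ai14 shows nothing.

Inject AAV2-CAG-Flex-ArchT-GFP unilaterally, sampling several areas and including large motor injections. Three to four weeks later, search both the callosum and the opposite cortex. Count the projection if the GFP cell bodies carry tdTomato and an identically injected Cre-negative littermate is blank. Otherwise, reduce the dose and repeat. Until then, enter "no labeled axons detected with this reporter."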